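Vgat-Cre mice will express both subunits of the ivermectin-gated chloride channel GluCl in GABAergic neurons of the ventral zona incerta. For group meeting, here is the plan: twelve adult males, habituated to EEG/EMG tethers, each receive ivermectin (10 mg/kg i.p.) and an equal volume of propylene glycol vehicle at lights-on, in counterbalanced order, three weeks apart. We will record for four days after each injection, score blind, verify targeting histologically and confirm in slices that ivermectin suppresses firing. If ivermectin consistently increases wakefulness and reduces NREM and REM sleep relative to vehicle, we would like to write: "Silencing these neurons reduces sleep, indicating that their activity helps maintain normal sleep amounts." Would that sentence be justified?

Your sentence attributes the sleep loss to silencing, so it depends on what else separates the two sessions. Each mouse is its own control, with injection time, solvent and tethering matched. Ivermectin's action on GluCl can last for days, but three weeks of washout with counterbalancing addresses carryover. Histology and slice recordings will show whether the channel is in the right place and can suppress firing.

That leaves the drug itself. Every session with silencing also exposes the whole mouse to ivermectin, and no vehicle session does. Ivermectin acts on native mammalian channels, including GABA-A and glycine receptors. P-glycoprotein limits its entry into the brain, but your experiment relies on some getting in, and 10 mg/kg is a substantial dose.

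You might argue that those actions should sedate, making extra wakefulness hard to explain without GluCl. However, the direction isn't assured. Enhancing inhibition can disinhibit other circuits, and peripheral discomfort could also keep a mouse awake and reduce both NREM and REM sleep. A direct effect on the EEG or muscle tone could even shift how epochs are classified, which blind scoring would not prevent. Any of these could occur consistently in all twelve mice, alongside perfect targeting and convincing slice results.

The sentence would therefore not be justified by this design, which could show only that ivermectin reduces sleep in mice expressing GluCl. To separate the explanations, you need to see what the same dose does without a functional channel.

Add a concurrent group of Vgat-Cre males given the same surgery with a reporter-only vector, and put them through the identical ivermectin and vehicle crossover. Test directly whether the ivermectin-minus-vehicle change differs between the groups. If the sleep loss is clearly greater in the GluCl mice, you can write your sentence.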